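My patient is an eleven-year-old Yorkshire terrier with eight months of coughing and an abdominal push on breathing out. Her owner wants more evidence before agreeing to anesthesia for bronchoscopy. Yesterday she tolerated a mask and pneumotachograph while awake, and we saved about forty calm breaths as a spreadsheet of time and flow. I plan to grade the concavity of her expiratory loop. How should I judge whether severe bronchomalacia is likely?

Base your judgment on flow-time and volume-time plots, because her loop could lack concavity even with severe disease. Such dogs often blow out most of a breath at once and spend the rest of expiration releasing the remainder. That slow finish is obvious when the axis is seconds and nearly invisible when it is milliliters.

Start by checking the baseline for drift, which would distort the volume you integrate. Select five to ten even breaths. Close each expiration only when she really begins to inhale, ignoring brief flickers across zero, and call its duration Te.

For each breath, plot flow over time and mark one quarter of peak expiratory flow. Note when flow sinks below the mark after peaking. The low-flow fraction is (end time − crossing time) / Te. Expect a small value in a healthy dog and something around three quarters with a pronounced tail.

Then make a column for V(t), which is tidal volume minus the volume exhaled so far. Plotted over time, it should drop steeply and level out if she has this pattern. Sum that column over expiration, multiply by the sampling interval, divide by tidal volume × Te, and multiply by 100. This area percentage would be 50% for perfectly uniform flow.

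Also calculate peak expiratory over peak inspiratory flow. A high ratio adds support, probably reflecting her abdominal push. The ratio of expiratory to inspiratory time discriminates poorly.

Take the median of each index. A fraction over 0.14 or an area at or below 31% is suspicious, provided the shape repeats and neither a loose mask nor a rest between breaths explains it. Go back to the tracings for marginal or discordant values.

Tell the owner that these thresholds have not been independently validated and may not distinguish collapse from other causes of cough. A positive result strengthens the case for bronchoscopy, while a negative one does not clear her. Look at the loop last, as bronchitis may produce scooping. Over time, check the thresholds against blinded bronchoscopy in your own patients.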